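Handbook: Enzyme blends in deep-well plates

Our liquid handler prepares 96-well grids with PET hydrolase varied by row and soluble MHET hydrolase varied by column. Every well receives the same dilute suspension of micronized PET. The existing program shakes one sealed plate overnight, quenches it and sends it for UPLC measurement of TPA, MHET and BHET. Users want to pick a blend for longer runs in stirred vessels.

1. Give each row MHET hydrolase:PET hydrolase molar ratios from zero to 1:1, including 1:6 and 1:3, because even small additions can impede digestion.
2. Quench separate plates at 12, 24, 36 and 48 hours, and at your harvest time. Relief from MHET inhibition comes late, so overnight losers may eventually lead.
3. Divide each well's summed product moles by those of its row's zero-addition well on that plate. Values below one reveal interference, however pure the TPA.
4. Select from the harvest-time plate and verify in a vessel, since laboratories disagree about this pattern.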